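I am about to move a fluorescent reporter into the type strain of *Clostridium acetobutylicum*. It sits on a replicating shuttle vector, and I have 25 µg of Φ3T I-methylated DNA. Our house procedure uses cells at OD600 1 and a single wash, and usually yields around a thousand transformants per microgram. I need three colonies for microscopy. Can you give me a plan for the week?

Colonies on a transformation plate come from the small fraction of cells that survive the pulse, take up DNA and establish it. Dense cultures can give a much smaller fraction than young ones. That becomes a problem for libraries or non-replicating vectors, where it is worth harvesting five times more culture at OD600 0.2–0.25 and washing twice. You need three clones of a plasmid that replicates. Ten micrograms should give you roughly ten thousand, so keep your house procedure.

1. Grow an overnight starter anaerobically in 2×YTG at 37°C. Use it to inoculate about 60 mL, and grow that to OD600 near 1.
2. Centrifuge at 5,000 × g for 10 minutes at 4°C, keeping oxygen out.
3. Wash once in ice-cold anaerobic sucrose-phosphate buffer and resuspend in your customary volume.
4. Mix about 590 µL of cells with 10 µg of the methylated reporter plasmid in a chilled 4 mm cuvette. Prepare a second cuvette without DNA to check the selection.
5. After two minutes on ice, pulse at 2.0 kV, 25 µF and infinite resistance.
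6. Transfer into 10 mL of warm 2×YTG and allow one to three hours of recovery.
7. Pellet the cells, resuspend in 0.5 mL and spread both undiluted and diluted samples on selective agar. Incubate anaerobically until colonies appear.
8. Restreak about six colonies, confirm the plasmid by PCR and keep three for imaging.

To confirm that the batch behaved normally, divide the colony count by the product of the micrograms used and the fraction plated. A value near 10³ is ample here. Should you later need a library, test the earlier harvest against your own method first, since its benefit has been inconsistent across laboratories.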